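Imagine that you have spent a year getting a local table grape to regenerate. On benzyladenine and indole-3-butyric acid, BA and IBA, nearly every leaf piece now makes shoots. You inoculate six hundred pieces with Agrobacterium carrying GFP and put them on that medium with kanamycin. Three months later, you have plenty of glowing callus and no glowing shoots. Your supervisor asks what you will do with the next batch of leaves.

You will be tempted to add more bacteria. But that glowing callus tells you the DNA got in. What you have never established is which hormones make infected cells form shoots under selection.

So screen again, using inoculated leaves on kanamycin, and change which auxin you use. Extra IBA may achieve nothing where indole-3-acetic acid, IAA, works. We don't know why.

Cross BA at 1.5, 2.0, 2.5 and 3.0 milligrams per liter with each auxin at 0.1, 0.2, 0.3, 0.4 and 0.5. Bigger steps could jump over the response. Keep every explant on its assigned combination from preculture until shoots form.

How many do you need? Three divided by the success rate gives about a 95% chance of seeing one, so at 2%, use 150 per treatment, across several batches. Rank by independent fluorescent shoots per inoculated explant.

If leaves are scarce, try 2.5 BA with 0.4 IAA, its neighbors, and a small control on your old recipe. That optimum has thin support from one cultivar, so let your own plates decide.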